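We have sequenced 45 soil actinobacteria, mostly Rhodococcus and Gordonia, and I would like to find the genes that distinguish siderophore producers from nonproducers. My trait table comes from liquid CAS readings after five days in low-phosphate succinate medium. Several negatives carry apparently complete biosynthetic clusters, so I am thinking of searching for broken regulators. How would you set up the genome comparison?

Rebuild the trait table first. It currently records production on succinate, and a Rhodococcus that makes almost nothing there can make hundreds of micromolar on glucose. Your negatives may have perfectly good regulators. Evidence on how often this happens is thin, so check your own collection.

1. Grow saline-washed cells without added iron on 20 mM glucose and, separately, on succinate, which suits some strains better. Add a 5 mM benzoate series if feasible.
2. Compare about 70 mM phosphate with 7 mM on several strains, noting biomass and final pH. Low phosphate can cost over half the titer, so keep full strength if it yields more.
3. Collect supernatants on days 3, 5, and 9. Dilute full-phosphate samples and blanks at least fivefold with water before adding CAS reagent.
4. Calculate (blank − sample)/blank at 630 nm, calibrate against desferrioxamine B in equally diluted medium, and correct for dilution.

Score production under any condition as positive. Leave negatives that grow poorly or form halos on CAS agar unclassified until you have tried another medium. Then compare gene content between the corrected groups, allowing for relatedness.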